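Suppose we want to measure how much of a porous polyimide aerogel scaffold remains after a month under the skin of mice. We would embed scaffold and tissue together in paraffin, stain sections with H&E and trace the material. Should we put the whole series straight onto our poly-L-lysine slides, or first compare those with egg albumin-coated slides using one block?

Visible scaffold equals what remained in the mouse minus what preparation removed. A gap therefore cannot establish degradation until preparation loss is excluded.

In rat paraffin sections, polyurea-crosslinked silica aerogel readily leaves poly-L-lysine during early staining, while egg albumin holds it. Your scaffold may behave differently on either.

To isolate the slide's contribution, alternate sections from a scaffold-bearing block between coatings, then dry and stain them together. Absence before dewaxing implicates cutting or transfer, whereas disappearance by coverslipping shows detachment. Run this comparison first, and proceed only with a coating that retains the scaffold.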